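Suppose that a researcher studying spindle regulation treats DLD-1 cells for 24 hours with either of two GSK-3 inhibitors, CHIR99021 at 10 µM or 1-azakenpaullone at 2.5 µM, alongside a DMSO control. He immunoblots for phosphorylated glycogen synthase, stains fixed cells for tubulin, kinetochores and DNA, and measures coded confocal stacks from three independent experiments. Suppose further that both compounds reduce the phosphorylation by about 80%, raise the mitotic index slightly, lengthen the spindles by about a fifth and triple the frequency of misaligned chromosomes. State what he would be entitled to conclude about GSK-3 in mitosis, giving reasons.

I first want to know whether the drugs hit their target, and an 80% fall in glycogen synthase phosphorylation says they did. Could they also be inhibiting the related kinase Cdk1? Both favour GSK-3 by roughly a hundredfold or more in enzyme assays. These doses approach the concentrations that affect purified Cdk1, but millimolar cellular ATP weakens that inhibition considerably, and even GSK-3 is incompletely suppressed here. Two different scaffolds would also have to inhibit Cdk1 enough to give matching defects. Substantial Cdk1 inhibition should hold cells in G2 and lower the mitotic index, whereas it rises. I therefore consider this explanation unlikely.

I also wonder about the 24-hour exposure, which allows changes in transcription and other interphase processes. DLD-1 cells already have deregulated β-catenin through mutant APC, making newly activated Wnt signalling a less compelling explanation, but indirect routes remain possible. That limits the mechanism he can claim without undermining the link to GSK-3.

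I think he is entitled to conclude that GSK-3 activity contributes to normal spindle length and efficient chromosome alignment in DLD-1 cells, because two chemically distinct inhibitors, with confirmed target inhibition, produce the same phenotype. The slightly higher mitotic index is consistent with a modest mitotic delay. He has not shown which isoform or substrate is responsible, whether the kinase acts during mitosis itself, or whether the misaligned chromosomes eventually missegregate.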